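Fluorescence anisotropy is supposed to tell you how much of a protein is in a cell extract, because a labelled probe tumbles more slowly once bound. But leftover DNA and RNA raise the reading too, probably through viscosity. So the surroundings of a target can pass for more target. Now take a job in genetics.

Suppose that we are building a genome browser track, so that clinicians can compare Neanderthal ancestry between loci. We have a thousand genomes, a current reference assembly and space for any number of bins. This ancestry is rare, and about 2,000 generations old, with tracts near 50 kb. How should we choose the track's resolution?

Users will compare readings taken against different backgrounds, and a background that boosts the signal looks like abundance. Our background is recombination. Where it is low, tracts are longer and more easily found, so those loci will probably look too rich beside the others. And we have no enzyme to digest this background away.

So don't choose 50 kb just because tracts are that long. Callers agree only weakly at tens to hundreds of kilobases, and some callers and thresholds turn the correlation with recombination negative there. Make several maps, vary the posterior threshold, and correlate them at each wavelet scale. Set the default view where they agree, which you should expect above several megabases, and label anything finer as dependent on the caller.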